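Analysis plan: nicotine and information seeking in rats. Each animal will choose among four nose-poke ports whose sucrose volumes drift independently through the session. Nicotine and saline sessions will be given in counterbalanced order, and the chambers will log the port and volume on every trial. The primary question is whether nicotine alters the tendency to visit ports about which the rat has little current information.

We will control for perseveration with a decaying trace of all earlier pokes, letting nicotine change both its weight and its update rate. A last-poke bonus would leave longer runs of repetition looking like avoidance of uncertain ports, so weaker repetition could conceal reduced exploration.

Port probabilities will be a softmax of β(μ + φU + ρH), using pre-choice values. Here μ is Kalman-estimated volume and U counts the different ports visited since this one, with unvisited ports scoring 3. H begins each session at zero. After a poke, every H is multiplied by 1 − α, and the chosen port gains α.

The hierarchical model will include nicotine shifts on β, φ, ρ and probit α. The group shift in φ is the primary outcome.

Because evidence favouring the count is modest, we will cross-validate count against Kalman uncertainty, crossed with trace against last-poke bonus, within each condition. We will report all four estimates, noting that φ's units differ between bonuses. Simulations changing only ρ or α must not yield systematic φ shifts.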